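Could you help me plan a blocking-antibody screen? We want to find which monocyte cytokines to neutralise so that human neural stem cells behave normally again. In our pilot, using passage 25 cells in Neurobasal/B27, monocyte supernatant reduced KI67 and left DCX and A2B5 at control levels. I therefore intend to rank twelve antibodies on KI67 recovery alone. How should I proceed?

Your unchanged markers came from passage 25 cells in Neurobasal/B27. That medium can mask differentiation despite falling KI67, and that much expansion can eliminate the glial response. Your top antibody might restore division yet leave fate altered.

Redo the pilot first, below passage 10, comparing KnockOut DMEM/F-12 plus 2% B27 against your present medium. Use one supernatant batch, matched cell-free controls and a known differentiation inducer. The evidence is thin, so this also checks your line. If DCX or A2B5 rises, screen under those conditions and rank on all three markers.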